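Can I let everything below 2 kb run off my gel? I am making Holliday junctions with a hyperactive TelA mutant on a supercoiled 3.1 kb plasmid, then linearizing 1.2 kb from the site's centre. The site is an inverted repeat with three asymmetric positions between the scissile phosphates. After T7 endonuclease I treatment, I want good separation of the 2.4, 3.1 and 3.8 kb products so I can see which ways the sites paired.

Keep the small fragments, because your strongest products may be 1.2 and 1.9 kb. Those are the individual arms. At perfect inverted repeats, junctions from hyperactive TelA yield chiefly these pieces even under gentle digestion, consistent with four-strand cleavage.

Your three asymmetric positions do not guarantee otherwise. The very same site can give clear two-arm products or mostly single arms. Nobody knows why, although the mutant or digest conditions may matter, and the evidence is only qualitative.

Prepare junctions with your mutant on both symmetric and asymmetric sites, purify the slow bands, and digest them identically. Stop the native gel while 1 kb is still on it. Include undigested junction to detect arms carried over from telomere resolution, and nuclease-treated linear substrate to detect cutting of the site alone.

If 2.4 and 3.8 kb appear, like arms were joined. A 3.1 kb product contains one arm of each kind. If you get essentially just 1.2 and 1.9 kb with clean controls, that supports a junction but cannot reveal orientation. In that case, reduce the nuclease and sample several early times.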